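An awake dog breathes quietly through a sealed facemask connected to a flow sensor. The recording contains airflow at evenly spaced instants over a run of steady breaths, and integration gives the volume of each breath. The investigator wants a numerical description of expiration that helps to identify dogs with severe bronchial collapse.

Begin with the fact that a short interval dt at flow Q moves a volume Q dt. On a volume axis, each moment therefore receives space in proportion to its flow.

A severely affected dog may expel most of its air rapidly, probably by abdominal effort, then exhale slowly for roughly three quarters of expiration. That period nearly vanishes from a flow-volume loop, which may show no scoop.

To weight every moment equally, plot against time. Let Te run from the start of expiration to the next sustained inspiration, and let t25 be the time when flow drops below 25% of peak after peaking. The low-flow fraction is then (Te − t25)/Te.

Next plot V(t), the volume still to be exhaled. Constant flow draws a triangle filling half the rectangle formed by tidal volume and Te. Thus 100 × ∫V(t)dt/(tidal volume × Te) equals 50% for even emptying and falls with early emptying.

Using medians of five to ten breaths, flag fractions above 0.14 or areas of 31% or less. These tentative cutoffs need checking against blinded bronchoscopy, and normal values cannot exclude collapse.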